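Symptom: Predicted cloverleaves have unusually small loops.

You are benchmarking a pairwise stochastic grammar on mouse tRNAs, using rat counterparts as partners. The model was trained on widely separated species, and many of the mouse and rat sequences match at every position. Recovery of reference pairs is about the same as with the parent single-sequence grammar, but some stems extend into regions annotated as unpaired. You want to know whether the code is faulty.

Likely cause: Correct code can behave this way. The model appears to associate conservation with stems, and exact matches make loops look conserved too. Judging by recovered pairs alone conceals the resulting false calls.

Diagnosis: Give both grammars the same training structures. Predict each mouse tRNA by itself, with its own copy, and with a distant homolog, and evaluate only the mouse structure. Compute sensitivity as correct/reference pairs and positive predictive value (PPV) as correct/predicted pairs. Their quotient, sensitivity/PPV, counts predicted pairs per reference pair.

If the copy raises that quotient and leaves sensitivity level, the model is adding useless pairs. Something approaching a fifth more pairs and ten points less PPV would be unsurprising, though these sizes rest on limited evidence and your own comparison should decide. If sensitivity drops sharply, inspect the implementation.

Remedy: Swap the matching rat sequences for homologs at roughly 55–80% identity. Bin your reference set by pairwise identity to confirm the useful range, expecting little sensitivity benefit above 90%. Targets with only identical partners should go through the single-sequence grammar, with self-comparisons retained as labeled controls.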